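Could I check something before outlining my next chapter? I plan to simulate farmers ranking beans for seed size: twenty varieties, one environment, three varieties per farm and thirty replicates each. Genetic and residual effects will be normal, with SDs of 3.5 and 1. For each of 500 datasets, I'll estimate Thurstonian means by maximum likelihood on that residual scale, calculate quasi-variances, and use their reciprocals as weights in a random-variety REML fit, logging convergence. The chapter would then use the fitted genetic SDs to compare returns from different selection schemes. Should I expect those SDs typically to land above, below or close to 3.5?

Rankings carry no absolute scale, but you fix the residual SD at its true value and simulate normal effects, so neither scaling nor the choice of distribution worries me. Twenty varieties will make each fitted SD noisy, though that alone shifts the typical value only slightly.

The ratio of 3.5 to 1 matters more, because it makes most rankings nearly deterministic. You have 200 farms, and any given pair meets only about three times. Varieties in the middle have close neighbours and will swap places, but those in the tails are widely spaced. Quite often the best variety or group will never lose to the rest, or the worst will never win. Their maximum likelihood estimates are then infinite, although the optimizer may stop at a large value and report convergence.

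That initially suggests an inflated SD, and even the finite estimates will tend to be stretched outward. But the weights also determine which varieties effectively stay in the sample. A separated variety sits on an almost flat likelihood, so it gets an enormous quasi-variance and almost no weight. REML treats that imprecision as unrelated to the genetic effect, when it actually arose because the effect was extreme. The variance is then estimated from a distribution with its tails trimmed. Losing just the top and bottom of twenty normal values cuts their SD by nearly a fifth, which is probably enough to outweigh the stretching.

So I expect the fitted SDs typically to land below 3.5, with moderate confidence in the direction and less in the size. That would understate returns from selection. Before building the chapter on them, flag separation directly from each dataset's wins and losses, since convergence logs can miss it, and compare each fitted SD with the SD of the twenty effects you actually drew.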